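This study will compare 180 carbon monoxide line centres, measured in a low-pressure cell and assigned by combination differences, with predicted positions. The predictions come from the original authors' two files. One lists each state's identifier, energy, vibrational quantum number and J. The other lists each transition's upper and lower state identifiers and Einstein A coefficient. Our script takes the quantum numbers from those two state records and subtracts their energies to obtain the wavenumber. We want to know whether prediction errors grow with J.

We will join measurements to predictions directly on isotopologue and on the upper and lower vibrational and rotational quantum numbers.

Such a join can fail when a compiled database stores a P/Q/R letter separately from the position and upper J is inferred from that letter. The letter can be wrong while the position, intensity and lower state remain right. Lines must then be identified in the parent list by those intact fields and relabelled before use.

Here we are reading the parent list itself, and each upper J comes from the same record as the energy that produces the wavenumber. There is no separately stored branch letter to disagree with it. Matching by position and intensity would only compare the list with itself, so no relabelling stage is planned.

We will calculate observed minus predicted positions and plot them, with measurement uncertainties, against upper J for each band. The join will have no wavenumber window, so that large discrepancies are retained. Unmatched lines will be listed separately, and trends beyond our measurement uncertainty will be read as prediction errors.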